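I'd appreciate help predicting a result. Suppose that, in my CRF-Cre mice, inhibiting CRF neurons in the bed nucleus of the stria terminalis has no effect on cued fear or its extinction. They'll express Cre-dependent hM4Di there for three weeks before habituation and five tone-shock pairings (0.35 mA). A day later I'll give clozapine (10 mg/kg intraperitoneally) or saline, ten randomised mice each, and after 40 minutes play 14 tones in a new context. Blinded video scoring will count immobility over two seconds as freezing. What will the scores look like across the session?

Let's sketch the saline curve first. We expect little freezing before the tones in the new context, a clear rise with the first tones, and a gradual decline across the 14 presentations. If inhibiting these neurons does nothing, it is tempting to draw the clozapine curve on top.

But our scoring measures immobility, and clozapine acts well beyond hM4Di. It blocks histamine H1, alpha-1 adrenergic, muscarinic and other receptors, and reduces mouse locomotion from roughly 1 mg/kg upward. At 10 mg/kg we expect marked sedation, well established by 40 minutes and lasting through the session. Chemogenetic doses of clozapine are usually around 0.1 mg/kg or lower; 10 mg/kg is more like a high dose of clozapine N-oxide. A sedated mouse easily stays still for two seconds, and blinding cannot correct that. Since both groups express hM4Di, our design also cannot separate the drug's own effects from neuronal inhibition.

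So we should expect the clozapine mice to score high even before the first tone, stay high between tones, and show a flatter curve, possibly near ceiling, while the saline mice decline. It will look like stronger fear or impaired extinction even though the neurons contribute nothing, and subtracting baseline won't rescue scores near ceiling. We should instead use roughly 0.05 to 0.1 mg/kg clozapine or low-dose deschloroclozapine, confirm normal locomotion, and give the same drug to mice expressing a control fluorophore. With those changes, we would expect the curves to overlap.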